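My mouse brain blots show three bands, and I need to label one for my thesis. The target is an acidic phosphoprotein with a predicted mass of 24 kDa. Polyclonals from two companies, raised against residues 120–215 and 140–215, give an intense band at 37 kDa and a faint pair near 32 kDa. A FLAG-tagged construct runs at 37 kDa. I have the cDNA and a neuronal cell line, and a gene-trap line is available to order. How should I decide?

Most people would choose 37 kDa, since it is intense, shared by both antibodies and level with the construct. But your immunogens overlap, so both antibodies may recognise one abundant off-target. FLAG can also slow migration more than its mass predicts. The faint pair could be your protein, so keep all three candidates and test each.

1. Treat your polyclonals as one line of evidence, and add an antibody against the N terminus. Extra bands do not disqualify it for the band you care about.

2. Transfect untagged cDNA, tagged cDNA and empty vector. Run the lysates in adjacent lanes and probe for the protein itself. The untagged product marks the expected position. Distrust any endogenous band above a longer, similarly modified tagged construct.

3. Consult mRNA data for a brain region or age with high expression, so that a weak antibody has a fair chance.

4. Compare equally loaded parental and knockout or knockdown lysates with all three antibodies, looking for a band that fades with all of them. This step matters most. Measure depletion yourself, because gene-trap lines can still produce full-length transcript.

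5. If you cannot get a clean knockout, add a species whose protein differs within one immunogen. The candidate should be missing with that antibody but visible with one against a conserved region. Enrich on phosphate-affinity beads first, so that a blank lane means something.

Label a band once it tracks depletion, reacts with antibodies to unrelated regions and migrates consistently with untagged protein. If both members of the pair pass, they may differ in phosphorylation, which you can check by mass spectrometry of each purified band. Call anything that withstands effective depletion probably nonspecific.

The evidence behind this approach is narrow, and there is no standard tag shift to subtract. Step 2 shows the shift for your protein. If the thesis is due before the controls are done, give apparent sizes and leave the identities open.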